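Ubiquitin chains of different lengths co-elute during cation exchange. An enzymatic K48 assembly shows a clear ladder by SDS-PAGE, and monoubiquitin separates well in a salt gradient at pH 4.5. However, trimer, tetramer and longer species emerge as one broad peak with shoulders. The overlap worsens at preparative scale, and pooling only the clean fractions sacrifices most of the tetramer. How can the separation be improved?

Your best bet is a lighter load on a high-resolution resin, with a much shallower gradient. Each added ubiquitin changes retention less than the last, so a gradient that resolves monomer compresses the longer chains. The deterioration at scale also points to overloading.

To tell these apart, inject a tenth of your usual load under identical conditions. If the shoulders become peaks, address loading first. Otherwise, concentrate on the gradient and resin.

1. Split the preparation across several runs. Start at about 1 to 2 mg protein per mL of resin, and dilute the sample to match the conductivity of your starting buffer, such as 50 mM sodium acetate, pH 4.5. Spin out precipitated enzymes after acidifying.

2. Flatten the gradient. Run from about 50 mM NaCl below the start of the broad peak to 50 mM above its end over 30 to 40 column volumes. Halve the flow rate and collect fractions of a quarter to half a column volume.

3. Use smaller beads. Mono S or Source 15S resolves chains much better than SP Sepharose Fast Flow.

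4. Recycle the overlap. Dilute mixed fractions fourfold in salt-free buffer and rerun them, which should recover much of the tetramer you now discard.

If the same length appears in several shoulders, suspect cyclic chains, which E2-25K readily makes and which can elute differently from open ones. Shortening the assembly reduces both cyclization and the longer products.

If overlap persists, polish the enriched pool on Superdex 75, injecting no more than 1 to 2% of the column volume. Expect only partial separation of tetramer from its immediate neighbors. For routine large preparations, consider joining two purified dimers, one blocked at its distal end and the other at its proximal end, so you only have to separate tetramer from dimer.

When checking fractions, don't boil the gel samples, because heating can make clean chains smear.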